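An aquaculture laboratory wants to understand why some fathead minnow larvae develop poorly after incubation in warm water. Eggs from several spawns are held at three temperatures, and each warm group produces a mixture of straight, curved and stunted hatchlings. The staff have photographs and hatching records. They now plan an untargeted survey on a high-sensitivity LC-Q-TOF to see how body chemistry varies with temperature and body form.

Extract each photographed hatchling by itself, provided a pilot confirms adequate coverage, and save pooled material for quality control. The reasoning runs from the animal to the data table.

First, hatchlings respond unequally to the same water. Grinding them together gives a tissue-weighted average, from which nobody can recover the curved fish's contribution. For n independent, similar-sized animals, the spread among pools also shrinks to about 1/√n of the individual spread, concealing the variation of interest.

Second, usable features need not increase with biomass. A five-day zebrafish can supply roughly as many as ten together, perhaps because concentrated extracts suppress ionization or saturate the detector. Laboratories report mixed outcomes, and transfer to minnows is an assumption.

Third, that assumption is cheap to test. Freeze-dry sets of one, two and ten hatchlings, mill each set with beads in 500 µL of 80% isopropanol, and centrifuge. Begin with 20 µL reversed-phase and 4 µL HILIC injections in both ion modes.

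Fourth, most raw peaks may be unreliable, so the comparison needs filtering. Make a reference from spare controls at one hatchling equivalent, and include five aliquots, blanks and a 50–200% dilution series in each batch. Accept features with a reference median at least 2.5 times the blank median, a rising dilution response with R² above 0.64, reference relative standard deviation under 60%, and presence in at least 80% of dilution and biological samples. Pool experimental fish only if singles clearly lose coverage or essential compounds.

Fifth, comparing body forms requires examples of each. Select 8–12 individually frozen hatchlings per temperature, including straight and deformed ones. Remove run and family differences by dividing intensities by the batch reference median, then by the median of same-spawn controls.

Finally, mark body form on a principal component plot. Severe deformity may occupy the leading axes, leaving temperature patterns on later ones.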